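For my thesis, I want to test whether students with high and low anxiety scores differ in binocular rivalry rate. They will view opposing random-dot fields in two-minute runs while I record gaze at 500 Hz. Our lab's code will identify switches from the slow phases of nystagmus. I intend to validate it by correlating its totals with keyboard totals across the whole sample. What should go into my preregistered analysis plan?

Preregister a test of agreement within each anxiety group. A pooled correlation can't show whether the code gets the size of a difference right. At least one nystagmus detector tracks reference totals closely in this kind of task, yet gives slow switchers too many switches and fast switchers too few. There is no established size for that bias, so measure it for your code.

1. Record gaze in both groups during keyboard-reported rivalry and during replay with logged reversals. Cover slow and fast rates in each group.
2. Define a reference switch as a change from one exclusive direction to the other, placed midway through any mixed spell. Left, then mixed, then left again is no switch.
3. Make the two decisive plots: code rate against keyboard rate, and code rate against logged rate. Add the identity line and compare the groups' slopes and offsets. Slow rates above identity and fast rates below it indicate compression.
4. Pair individual detections with reference switches, allowing for pairs that arise by chance. You can start from the 1.5 seconds preceding each key press, but set the window from the lags you observe. See whether misses concentrate among closely spaced switches before attributing them to smoothing.
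5. Tabulate hits, false detections, blinks and tracking loss by anxiety group.
6. Commit to reporting raw rates, because a fitted correction can't be relied on to restore true ones.

Write down the interpretation in advance too. If points follow identity, you have no sign of this bias and will run the planned comparison. If only the keyboard plot is flattened, noisy reporting could be responsible. If both groups share a single flattened line against each reference, you will report their difference as a probable underestimate. If their errors differ, or calibration is missing, the difference could be too small, too large or spurious, and you will confirm it with another measure before linking it to anxiety.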